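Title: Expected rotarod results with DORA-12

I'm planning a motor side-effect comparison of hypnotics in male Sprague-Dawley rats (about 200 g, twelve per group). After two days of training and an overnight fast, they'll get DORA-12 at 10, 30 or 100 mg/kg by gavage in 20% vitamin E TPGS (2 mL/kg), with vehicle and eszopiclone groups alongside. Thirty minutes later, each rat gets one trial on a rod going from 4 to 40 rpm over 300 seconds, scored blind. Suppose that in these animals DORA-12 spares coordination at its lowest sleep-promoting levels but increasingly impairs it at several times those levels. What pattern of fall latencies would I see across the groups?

Let's start with what separates a DORA-12 rat from its control. Both have the same training, fast, gavage volume and delay, so with TPGS in the control those effects should cancel. What need not cancel across doses is the fraction absorbed. At 2 mL/kg we are giving 5, 15 and 50 mg/mL, and the most concentrated preparation may dissolve less completely.

Could that leave all three groups with the same exposure at thirty minutes? We would need absorption to have reached its ceiling by 10 mg/kg, or to be so slow that even 100 mg/kg barely exceeded sleep-promoting levels. We have fasted animals, a solubilising vehicle, a tenfold dose range and a compound intended to act promptly by mouth. Less than proportional exposure is plausible and could narrow the gap between 30 and 100 mg/kg, but a completely flat response is unlikely. Plasma collected just after the trial would let us check.

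We should also consider whether the 300-second cutoff hides impairment. It would if the controls had plenty of ability to spare, but acceleration to 40 rpm usually unseats even trained rats, so we should have room to see a decline.

Under your supposition, we expect fall latency to shorten with dose. Vehicle rats should stay on longest, the 10 mg/kg group should be similar or slightly worse depending on how far that dose exceeds the sleep threshold, 30 mg/kg should be lower, and 100 mg/kg clearly lowest among the DORA-12 groups. Eszopiclone should also shorten latency, with its rank depending on its dose.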